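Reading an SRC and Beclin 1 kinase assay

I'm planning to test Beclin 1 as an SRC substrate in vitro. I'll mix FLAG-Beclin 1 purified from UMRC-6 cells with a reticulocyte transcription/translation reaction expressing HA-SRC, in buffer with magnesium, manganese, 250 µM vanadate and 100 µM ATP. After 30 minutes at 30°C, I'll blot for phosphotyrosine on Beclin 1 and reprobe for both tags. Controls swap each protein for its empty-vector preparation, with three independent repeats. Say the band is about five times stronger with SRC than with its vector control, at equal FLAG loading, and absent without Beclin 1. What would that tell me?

A classical kinase assay uses purified enzyme and substrate. It relies on the labelled band being identifiable and on the added kinase being the only one present. Both assumptions deserve a look when the enzyme comes in reticulocyte lysate and the substrate comes from human cells.

Band identity matters because SRC and Beclin 1 both run near 60 kDa, and SRC autophosphorylates on tyrosine. Reprobing for tags would not distinguish overlapping signals. However, the reaction without Beclin 1 contains the same SRC and gives no band. Provided the samples are processed alike, Beclin 1 would have to raise SRC autophosphorylation from undetectable to dominant, which is much less likely than its being phosphorylated itself. If FLAG beads are used to recover the product, they could also bring down bound SRC, but the HA reprobe would reveal that.

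Other kinases could come from the lysate or copurify with Beclin 1. These, along with phosphotyrosine already on the protein, can account for the weak vector signal. They are equally present in both reactions, so explaining a fivefold increase would require SRC to activate an intermediate kinase. That is possible, but less economical than direct action by an active tyrosine kinase supplied with substrate and ATP. Lysate phosphatases are restrained by vanadate in both reactions.

The result would show that SRC promotes tyrosine phosphorylation of Beclin 1 in vitro, and it would be good evidence that Beclin 1 is an SRC substrate, most likely a direct one. The fivefold figure is an increase over background and does not give the fraction of molecules modified. The assay also does not identify the sites or establish that the reaction occurs in cells. Purified SRC and recombinant Beclin 1, with a kinase-dead control, would formally establish directness.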